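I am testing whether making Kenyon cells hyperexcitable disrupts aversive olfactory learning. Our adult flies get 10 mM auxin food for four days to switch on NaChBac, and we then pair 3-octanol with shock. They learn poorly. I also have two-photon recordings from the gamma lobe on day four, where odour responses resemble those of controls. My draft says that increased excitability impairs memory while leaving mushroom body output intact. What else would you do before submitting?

That draft may have the direction of the effect backwards. NaChBac can nearly abolish Kenyon cell spiking, yet axonal and dendritic calcium can look normal by day four. Slow depolarisations probably still admit calcium, helped by local compensation, although that explanation is inferred. You need a direct measure of firing.

1. Prepare NaChBac flies and controls lacking the channel with the same four days of auxin. Obtain somatic whole-cell recordings in vivo from roughly ten cells in each group.
2. Hold near −60 mV in current clamp. Deliver one-second steps from −40 to +100 pA, 10 pA apart, adjusting the range if controls do not fire reliably.
3. Build curves of spike rate against current, which are the decisive result. Somatic spikes are small, so inspect the traces and accept only fast, narrow events. Score plateaus exceeding 100 ms separately. Compare peak rate and input resistance too, since unchanged resistance argues against leaky recordings explaining any lost firing.
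4. Verify the channel in voltage clamp with steps from −100 mV to voltages up to +30 mV. Apply a 50 ms moving median, subtract the current in the final 100 ms, and measure the inward peak within the first 100 ms. Expect a few hundred picoamps with NaChBac and almost none without. Recordings below 0.8 GΩ can mask this current, so analyse both with and without them.
5. For corroboration, or if you cannot patch, image odour responses in the cell bodies. Average ΔF/F over every soma, with no response threshold.

Claim hyperexcitability only if equal current evokes more spikes. If it evokes fewer, report that the learning defect accompanies suppressed firing, then test your original question with another manipulation validated in the same way. Cutting induction to two days will not rescue spiking. Weaker expression might excite the cells, but that is a modelling prediction you would need to check by patching.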